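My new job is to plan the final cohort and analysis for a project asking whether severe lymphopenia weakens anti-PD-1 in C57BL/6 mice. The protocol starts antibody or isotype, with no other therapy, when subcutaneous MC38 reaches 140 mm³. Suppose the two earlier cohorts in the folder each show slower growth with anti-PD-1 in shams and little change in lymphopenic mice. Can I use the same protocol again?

I would worry if both hosts responded, as can happen with just-palpable tumors, or if neither did, as can happen with advanced ones. Either pattern could hide a deficit, and failure in controls would be my reason to give chemoradiotherapy first.

Whether tumors of 140 mm³ respond depends on the laboratory, so I have to check our own records. Here they would settle it, because shams benefit and the antibody alone separates the hosts reproducibly. Nothing is being masked. I will keep the protocol and test the host × treatment × time interaction as usual.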